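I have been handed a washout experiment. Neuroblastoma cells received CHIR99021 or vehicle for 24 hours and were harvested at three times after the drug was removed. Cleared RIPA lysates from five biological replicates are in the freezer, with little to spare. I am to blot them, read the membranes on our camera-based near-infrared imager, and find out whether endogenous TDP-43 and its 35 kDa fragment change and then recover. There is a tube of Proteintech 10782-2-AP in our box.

My biggest decision is the primary antibody. The polyclonal in our box is tempting because its immunogen overlaps the fragment, but that does not establish sensitivity at basal levels. It can show full-length protein clearly and miss the fragment. GSK3 inhibition can remove over half the fragment while barely moving full-length protein, so I could mistake a real fall and recovery for a flat line. I will order the mouse monoclonal Abcam ab57105.

The support for this choice is thin, and other labs have mixed results, so I will first try both antibodies on fresh vehicle lysate. I need a fragment band that would stay measurable at well under half its strength. If it is absent, I will suspect the antibody first. A longer exposure raises background too and may not rescue it.

I will run each sample beside its time-matched vehicle on a 4–12% gel, wet transfer to PVDF, incubate with ab57105 at 1:1,000 overnight at 4°C, and detect with a near-infrared anti-mouse secondary.

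I need a short exposure for 43 kDa and probably one that overexposes that band to reveal 35 kDa. Each band gets measured from raw data in which it is unsaturated, after I check that the upper band does not spill into the lower box.

After subtracting local background, I will calculate full-length/loading control, fragment/loading control and fragment/full-length, each relative to its vehicle. If the two fragment ratios agree, a normalisation artefact is less likely. Five replicates is reasonable for a large effect.

With spare cultures, I will confirm band identity by TDP-43 knockdown. Staurosporine should strengthen a caspase-generated fragment, and Q-VD-OPh should weaken it.

My report must say that these lysates cover only soluble protein. A weaker band could mean less cleavage, faster clearance or aggregation.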